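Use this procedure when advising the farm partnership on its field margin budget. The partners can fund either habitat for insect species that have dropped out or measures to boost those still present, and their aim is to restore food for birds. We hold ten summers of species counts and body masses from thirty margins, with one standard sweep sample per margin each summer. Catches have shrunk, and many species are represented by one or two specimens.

Species caught once or twice often vanish from the next sample by chance, so raw losses could misdirect the budget.

1. Split every sample's individuals randomly into halves A and B. Avoid reshuffling pooled years at their original totals, which treats an overall decline as noise.
2. Partition between halves both ways to set the zero-year baseline. Loss is minus the biomass of species exclusive to the first half, gain is that of species exclusive to the second, and the remainder belongs to persisting species.
3. Partition across years, A with A and B with B, so effort matches the baseline. Use several starting years to dilute unusual summers.
4. Regress each component on lag, including zero, with random effects for margin and both years. Summarise 1,000 random subsets using each sample at most once, to avoid pseudoreplication.
5. Base the advice on departures from baseline. Deepening losses without matching gains support attention to missing species, while a falling persisting component supports helping those remaining.
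6. State that missing species may merely be scarce. Halves are little tested as replicates, so check them against repeat sweeps.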